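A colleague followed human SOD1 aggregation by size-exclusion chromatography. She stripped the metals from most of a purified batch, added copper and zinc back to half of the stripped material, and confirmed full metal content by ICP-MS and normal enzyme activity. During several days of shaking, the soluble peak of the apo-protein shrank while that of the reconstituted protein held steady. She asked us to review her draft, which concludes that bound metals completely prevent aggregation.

The draft assumes that the samples differ only in their metals. Added copper can catalyze irreversible oxidation of free cysteines while leaving SOD1 fully metalated and active, so neither of her checks would reveal it. Such protein can fail to aggregate even where protein metalated in cells does. She needs a thiol count and a control that bypasses or reverses reconstitution.

1. She should retrieve the unstripped remainder of the batch and measure its metals, since cells often leave copper sites underfilled.

2. She should incubate the as-isolated, apo and reconstituted proteins at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, at pH 7 and 37 °C for three hours. On SDS-PAGE, each labeled cysteine shifts the band upward. Buried cysteines may react incompletely, so the as-isolated lane is her reference. A variant without free cysteines provides a negative control.

3. If thiols are missing, she should look for gains of 32 or 48 Da by intact mass spectrometry. She should also reduce a sample, remove the reductant and see whether labeling returns.

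4. She should repeat the chromatography under conditions where as-isolated SOD1 aggregates, shaking with a Teflon bead at 37 °C, either at pH 3 with 1 M guanidine or at pH 7 with 0.1 M TCEP. Sampling must extend well past the usual lag of 10 to 35 hours. Stripping some reconstituted protein again will show whether aggregation comes back.

5. If thiols survive and the inhibition reverses, she can credit metal binding. Otherwise, she should compare as-isolated with apo-protein and report the actual occupancy.

Metals probably do offer some protection, and the evidence that oxidation causes the block is only correlational. For now, her draft should say that the reconstituted preparation stayed soluble over the period tested, and that metal binding has not been distinguished from modification during reconstitution.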